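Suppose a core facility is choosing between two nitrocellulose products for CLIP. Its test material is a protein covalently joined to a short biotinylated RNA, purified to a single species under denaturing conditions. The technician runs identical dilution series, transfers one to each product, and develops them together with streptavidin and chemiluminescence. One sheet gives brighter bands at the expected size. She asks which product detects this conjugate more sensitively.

With immunoprecipitates from cells, brightness can mislead. Depending on the product, non-crosslinked RNA may supply around a tenth of the signal, sometimes twice that or more, even on membranes with little contaminating RNA, though eCLIP enrichment seldom suffers much. But look at what she loaded. Every labelled RNA is covalently attached to protein, so there is no free RNA to retain. She can simply subtract local background at one unsaturated exposure and plot signal against amount loaded. The product that distinguishes the smallest amount from background is the more sensitive.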